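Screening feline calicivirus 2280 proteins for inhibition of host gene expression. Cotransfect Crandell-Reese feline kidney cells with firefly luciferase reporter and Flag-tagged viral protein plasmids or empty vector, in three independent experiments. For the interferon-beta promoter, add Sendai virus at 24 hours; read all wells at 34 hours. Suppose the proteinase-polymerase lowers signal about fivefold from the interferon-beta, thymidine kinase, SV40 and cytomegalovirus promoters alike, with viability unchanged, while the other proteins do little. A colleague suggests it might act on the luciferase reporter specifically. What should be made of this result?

Your colleague has a fair point that all four constructs share firefly luciferase, so changing promoters cannot formally exclude an effect on the reporter. To explain your result, though, the proteinase-polymerase would have to remove about 80% of luciferase activity while sparing other gene products. That would most plausibly require an accessible, efficiently cleaved site in an insect enzyme the virus has never encountered. Calicivirus proteinases are fairly selective, so this would be an unlucky coincidence. By contrast, feline calicivirus is known to shut off host protein synthesis, and 3C-like proteinases commonly attack the cell's expression machinery. A general effect is much more likely, and it predicts the similar drop across unrelated promoters.

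Cell loss or competition between plasmids could also lower every signal. However, a fivefold fall through cell death should be noticeable at reasonable transfection efficiency, and your viability is unchanged. The other viral plasmids impose a similar burden and do little, which argues against simple competition.

I would take the result as good evidence that the proteinase-polymerase is a general inhibitor of gene expression, and as the hit from your screen. The interferon-beta decrease needs no separate explanation involving specific antagonism of that pathway. The assay does not yet distinguish transcription, RNA stability and translation, so follow it with reporter mRNA measurements and puromycin labelling in Flag-positive cells, which will also extend the finding to endogenous protein synthesis. Avoid normalizing to cotransfected Renilla, since it will probably fall too and conceal the effect.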